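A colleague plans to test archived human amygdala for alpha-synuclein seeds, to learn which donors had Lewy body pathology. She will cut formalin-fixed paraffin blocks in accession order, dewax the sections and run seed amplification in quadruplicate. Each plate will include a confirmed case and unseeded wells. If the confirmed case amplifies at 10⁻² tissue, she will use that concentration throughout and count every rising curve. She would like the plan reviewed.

The plan shows whether a positive can amplify, but never asks whether negative tissue stays flat. In at least one prion RT-QuIC assay of dewaxed human cortex, cases amplify at 10⁻² to 10⁻³ while some negatives give overlapping signals, usually in single wells. Whether her synuclein assay does this needs testing, and unseeded wells cannot answer it.

She should start at the microtome, defacing each block with a new blade and sampling with another new one. Suspect samples should be recut identically. The prion signals remain unexplained, with random aggregation and carry-over both possible, but a contaminated homogenate can react repeatedly, so rerunning it cannot clear it. Clean cutting comes first because diluting unnecessarily costs weak cases.

Next, she should run several cleanly cut negatives at 10⁻², 10⁻³ and 10⁻⁴, four wells each, beside a weak positive. Unseeded wells must remain flat. If the negatives also stay flat and the positive amplifies, heavier loading is worth considering.

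She should then titrate known positives and dozens of negatives, matched for any formic acid treatment, from 10⁻² to 10⁻⁸. A reasonable first candidate is 10⁻⁴, a 1:1,000 dilution of 10% homogenate. It misses some weak prion cases, and her own optimum may differ.

For scoring, she can try the prion rule. At least two of four wells must rise, and mean maximum fluorescence must exceed the negatives' mean plus five standard deviations at that dilution. A lone rising well prompts four more, with all eight judged together. Anything that reacts again gets recut, since a weak case can average below threshold. Signals confined to an unvalidated 10⁻² or 10⁻³ need another method, such as immunohistochemistry.

The archive run should go ahead at the best-separating dilution once that dilution and its threshold hold up on independent positives and dozens of matched negatives.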